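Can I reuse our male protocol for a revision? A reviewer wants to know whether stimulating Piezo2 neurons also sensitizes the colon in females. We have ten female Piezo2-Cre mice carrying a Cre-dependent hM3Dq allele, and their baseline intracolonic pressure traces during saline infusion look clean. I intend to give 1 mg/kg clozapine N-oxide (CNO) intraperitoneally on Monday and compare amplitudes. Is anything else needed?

**Best answer:** Any quick result from those females could mistake respiratory distress for a change in colonic sensitivity, and that dose can kill them. Please cancel Monday's injections. Their receptor is expressed throughout the Piezo2 lineage, probably including lung afferents, although that explanation is unproven. Breathing becomes labored above roughly a hundredth of your dose, and an intrathecal dose that sensitizes males also causes dyspnea. No safe, effective dose is established, so you must change where the receptor is expressed.

1. Obtain Piezo2-Cre mice of both sexes without the hM3Dq allele. Adding virus to your present females would leave the danger intact.
2. Dilute about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry into 20 µL of saline, adjusting the amount after pilot labeling.
3. Inject the colonic muscle wall at four sites along a 1 cm segment about 3 cm from the anus. Avoid vessels and the lumen.
4. Wait two months, and ask your editor for that time now.
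5. Record a baseline, give 2 mg/kg CNO intraperitoneally, and watch the first females closely.
6. Record again within one to two hours. That interval comes from transgenic males, so pilot the timing.
7. Verify mCherry in the T13–L2 and L6 ganglia and its absence from L4. Inspect vagal and upper thoracic ganglia too.
8. Analyze each sex separately and test the sex-by-treatment interaction.

The males are your positive controls. Expect them to become more sensitive, while females may not. If males respond and female labeling is good, a flat female result may be biological and does not by itself warrant more CNO.

Tell the reviewer that this guidance rests on small groups from one laboratory. Modest female effects remain possible, so report confidence intervals. Balloon distension with visceromotor recording might also give a different answer.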